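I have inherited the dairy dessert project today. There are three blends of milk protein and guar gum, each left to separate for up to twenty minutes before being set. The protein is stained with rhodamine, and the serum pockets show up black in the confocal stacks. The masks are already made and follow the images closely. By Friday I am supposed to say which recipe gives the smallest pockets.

Accurate masks aren't enough. Growing pockets can trap protein droplets, and a distance transform would stop at each one. A tiny central droplet roughly halves the inscribed diameter, so one recipe could win just by trapping more.

I'll inspect every blend, label the protein components in 3D, and turn fully surrounded islands into serum in duplicate masks. Then I'll size both versions and see whether the ranking survives. This fix is largely untested, so I'll check it against manual wall-to-wall widths, and report those, flagged, wherever droplets blur into walls.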